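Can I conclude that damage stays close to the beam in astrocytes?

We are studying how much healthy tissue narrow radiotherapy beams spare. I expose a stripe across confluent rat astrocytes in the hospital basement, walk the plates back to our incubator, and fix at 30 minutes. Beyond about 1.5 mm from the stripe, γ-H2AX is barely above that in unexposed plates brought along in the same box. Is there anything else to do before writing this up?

Test the walk first. You might expect shaking to spread a signal farther, but it can reduce distant damage. Confluent cells appear to regenerate the message from neighbour to neighbour, helped by ATP building up in the quiet fluid over them. Mixing likely thins that supply and weakens the chain. Your unexposed plates never started such a chain, so sharing the box does not control for this.

Set up four groups: irradiated and sham plates that you carry, and irradiated and sham plates that remain exactly where they were treated. Keep all of them warm, change no medium, and fix all at 30 minutes, taking the fixative to the stationary ones.

Choose your band now, say 1.5–3 mm from the film-defined edge. For each handling condition, subtract the sham's percentage of positive nuclei from the irradiated plate's percentage. The stationary result minus the carried result estimates what the walk costs.

The evidence is thin and comes from endothelium, so astrocytes could differ. Without this check, describe your values as probable underestimates and avoid claiming that damage stays local.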